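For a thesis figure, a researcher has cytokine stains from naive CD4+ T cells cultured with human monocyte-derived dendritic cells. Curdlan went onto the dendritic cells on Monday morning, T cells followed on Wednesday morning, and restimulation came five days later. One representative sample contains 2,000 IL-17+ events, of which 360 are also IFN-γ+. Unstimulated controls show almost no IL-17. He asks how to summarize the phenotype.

These counts depend on the signals available at first contact. When T cells join only a few hours after dectin-1 stimulation, TGF-β has yet to be activated, and IFN-γ co-production is inflated. Here, Monday to Wednesday gave the dendritic cells 48 h, which covers that delay, so the ordinary calculation applies. Divide double-positive events by all IL-17+ events: 360/2,000 = 18%. Repeat this for each donor and show total IL-17+ frequency beside it. He can report that dendritic cells primed with curdlan for 48 h induced mainly IFN-γ-negative TH17 cells.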